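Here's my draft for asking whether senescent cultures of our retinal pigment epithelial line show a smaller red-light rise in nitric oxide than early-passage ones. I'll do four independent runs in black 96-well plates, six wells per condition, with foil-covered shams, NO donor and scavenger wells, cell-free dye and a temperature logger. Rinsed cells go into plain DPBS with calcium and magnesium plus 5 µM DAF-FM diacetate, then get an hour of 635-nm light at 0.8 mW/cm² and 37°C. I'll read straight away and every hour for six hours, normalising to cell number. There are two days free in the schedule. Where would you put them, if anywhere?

Your controls cover the optical side well. At 0.8 mW/cm² there should be little heating, and the logger will show any that the black plates add. DAF-FM barely absorbs at 635 nm, so direct bleaching is unlikely, and the foil shams receive the same excitation from the plate reader as the treated wells. The donor and scavenger wells will show whether the signal responds to NO in each culture. Senescent cells are larger and more autofluorescent, but comparing each culture with its own sham removes the background, and the donor response helps you judge differences in dye loading.

What those controls share is the buffer. An hour of light and six hours of reading means seven hours at 37°C without glucose, amino acids or serum. Plain DPBS is reasonable for a short incubation, but over that span cells may deplete their energy stores, round up or leak dye. NO synthase also needs arginine and NADPH, and if the light acts through mitochondria, their fuel supply matters too. Senescent and early-passage cells differ in metabolism and reserves, so they may well decline at different rates.

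Shams would subtract the drift in the dark, but they cannot correct for a starving cell losing its ability to respond to light. The donor bypasses the cell's own NO production, and counting cells says little about their condition. You could therefore get a smaller rise in senescent cells in all four runs that really reflects poorer tolerance of DPBS. That is only a risk, but it would look just like the result you are testing for.

I would spend the two days on one pilot, holding both cultures for the full seven hours in plain DPBS or in DPBS with glucose and arginine, with dye, light and shams as planned, and measuring ATP and membrane integrity at the start and end. If both cultures hold up and respond similarly in either buffer, keep your draft. If plain DPBS harms either or alters its response, use the supplemented buffer throughout, shortening the time course if that also fails to sustain them.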